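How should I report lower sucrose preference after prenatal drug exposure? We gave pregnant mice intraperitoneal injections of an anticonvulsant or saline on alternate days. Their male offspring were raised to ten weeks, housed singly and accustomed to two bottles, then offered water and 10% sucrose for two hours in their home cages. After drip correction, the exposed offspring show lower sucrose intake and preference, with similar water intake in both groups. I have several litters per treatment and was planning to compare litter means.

A quick verdict that blamed the alternate-day injections would throw away a usable result. Injections distort this test when the drinking animal gets an unfamiliar one shortly before the session. Water intake can then rise, even after saline, and preference falls although sucrose intake holds. That calls for consecutive daily vehicle injections, with readiness judged from the water bottle.

In your experiment the mothers were injected, and the animals tested were their adult offspring. Those offspring had no injection to react to. Your volumes agree, since the difference lies in sucrose and water is similar.

Carry on with your plan. Compute 100 × sucrose / (sucrose + water) for every male, average within each litter, and compare the drug litters with the saline litters. Do the same for the two volumes. The saline mothers provide the control for injections during pregnancy. If the litter-level comparison supports the difference, report that prenatal exposure reduced sucrose intake and preference in adult males, a pattern consistent with reduced reward, although taste or appetite could also contribute.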